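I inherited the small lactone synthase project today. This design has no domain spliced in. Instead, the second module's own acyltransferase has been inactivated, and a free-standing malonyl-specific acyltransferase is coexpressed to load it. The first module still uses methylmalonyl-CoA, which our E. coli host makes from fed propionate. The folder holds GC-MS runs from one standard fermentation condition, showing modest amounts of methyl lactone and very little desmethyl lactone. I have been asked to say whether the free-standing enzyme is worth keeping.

Before I call this a poor enzyme, I need to consider what it had available to load. Whether it is tethered or free, it draws on the same cellular pools. Those cells were being pushed to make methylmalonyl-CoA, while fatty acid synthesis was drawing on their small stock of malonyl-CoA. My working model is desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA], where S covers the module and its partner together. One feed cannot separate those factors, so the enzyme's status is undetermined.

My main job is therefore to supply malonyl-CoA. Simply adding malonate won't do much. I will integrate Rhizobium trifolii matC for uptake and matB for activation at a neutral site, under lacUV5. I'll pass over MadLM and MdcF, since inducing those importers can harm the cells. I'll also leave bioH and biotin alone, because starving native malonyl-CoA synthesis of biotin would disable propionyl-CoA carboxylase as well.

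I need four conditions, namely the original and matBC hosts, each with and without 20 mM neutralized sodium malonate. All will grow in rich defined medium to an OD600 of 0.6 and be cooled to 18 °C. The malonate goes in then, along with 0.1 mM IPTG and 20 mM propionate in every flask, since the first module still needs its extender. I'll harvest after six days. A malonate series at constant propionate will show which dose helps titre without slowing growth too much.

From calibrated GC-MS, I'll record both titres and their molar ratio beside each host and feed. I want to see more desmethyl lactone in absolute terms, dependent on both matBC and malonate. A ratio could improve merely because methyl product fell.

Shifts beyond a hundredfold are possible with swapped domains, but I can't assume that size for this design. If little changes, I'll check malonyl-CoA using a parallel RppA culture, reading flaviolin at 340 or 520 nm. Only once the pool has demonstrably risen will I count a poor result against the enzyme.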